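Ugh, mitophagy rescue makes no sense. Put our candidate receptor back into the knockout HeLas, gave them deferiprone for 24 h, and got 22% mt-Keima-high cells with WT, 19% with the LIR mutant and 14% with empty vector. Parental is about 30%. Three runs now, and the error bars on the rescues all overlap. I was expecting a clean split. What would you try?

My best bet is uneven or inappropriate expression. WT restores only half of a 16-point window, so you're trying to resolve a three-point difference with three runs. The mutant could be anywhere from inactive to fully functional.

First, blot both rescues beside parental cells and stain for the fraction expressing and for mitochondrial localisation. Non-expressers dilute the rescue, while overexpression can let a weakened LIR work. If these are transients, gate on a Keima-compatible marker such as iRFP670 and compare matched expression bins. Better still, make low-MOI lentiviral pools sorted for near-endogenous levels.

Day-to-day variation may also hide a consistent difference, so reanalyse what you have with run as a blocking factor. Set gates on each line's untreated cells and compare median acidic-to-neutral ratios too. Next time, keep 24 h, use fresh 1 mM deferiprone and matched density, and collect at least 10,000 live expressing cells, with a bafilomycin control. Choose the replicate number beforehand from your paired variation.

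If WT then rescues fully and the mutant stays intermediate, check that it has really lost binding to all six LC3 and GABARAP paralogs, since a double-alanine mutant can lose LC3B yet keep others. If binding persists and the LIR is outside a folded domain, try a short deletion of the core and its C-terminal flank, rechecking binding, expression and localisation. If binding is gone, the receptor may be partly LIR-independent. If WT still stalls at 22%, try an untagged construct and a second knockout clone. BNIP3 and NIX drive much of the deferiprone response, so check that both are induced normally in your clone.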